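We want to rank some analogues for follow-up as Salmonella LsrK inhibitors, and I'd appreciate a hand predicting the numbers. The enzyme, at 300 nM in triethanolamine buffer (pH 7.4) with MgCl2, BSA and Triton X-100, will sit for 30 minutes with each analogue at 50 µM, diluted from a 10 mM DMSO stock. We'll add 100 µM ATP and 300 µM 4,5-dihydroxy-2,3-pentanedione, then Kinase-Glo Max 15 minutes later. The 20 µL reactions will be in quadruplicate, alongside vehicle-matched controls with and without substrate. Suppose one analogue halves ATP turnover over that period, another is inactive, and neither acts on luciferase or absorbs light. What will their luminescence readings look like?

Kinase-Glo reports the ATP remaining, so greater LsrK activity means less light. The starting 100 µM ATP lies within the Max reagent's linear range, which extends to about 500 µM. The dihydroxypentanedione is in threefold excess, and the no-substrate control defines the top of the signal window.

DMSO could in principle affect either the kinase or the luciferase. Diluting 10 mM stock to 50 µM gives only 0.5% DMSO, however, falling to 0.25% after an equal volume of detection reagent is added. Appreciable interference generally takes several percent, and the matched controls share any small effect. To blur the comparison, the solvent would have to remove much of the kinase activity or light output, which is very unlikely here.

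The size of the window also matters. If only a few percent of the ATP were consumed, halving that consumption would be difficult to resolve. With 300 nM enzyme, using 50 µM ATP in 15 minutes requires only about 0.2 turnovers per enzyme per second, a modest rate for a sugar kinase. A useful window is therefore plausible, and the two controls will show it directly. Near-complete depletion would compress differences between weaker inhibitors, but it would not alter the prediction for an analogue that actually halves the ATP consumed.

The inactive analogue should read the same as the vehicle control with substrate. The active analogue should be brighter, approximately midway between that control and the no-substrate control, assuming little substrate-independent ATP hydrolysis. As a rough illustration, if the no-substrate wells give 100 units and the uninhibited reaction consumes 60% of the ATP, the inactive analogue will give 40 and the inhibitor 70. The analogues can be ranked by percent inhibition, calculated as 100 times the sample's increase over the uninhibited control, divided by the difference between the two controls.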